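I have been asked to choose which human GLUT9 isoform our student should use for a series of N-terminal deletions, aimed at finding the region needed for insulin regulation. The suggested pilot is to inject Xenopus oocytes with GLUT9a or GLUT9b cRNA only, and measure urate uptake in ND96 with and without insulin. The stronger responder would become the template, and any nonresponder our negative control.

What catches my eye is the 2 mM K⁺ in that buffer, with only the frog's receptor to carry the signal. Under those conditions GLUT9a gives no detectable insulin response. Take the K⁺ away and insulin about triples its uptake, putting it ahead of GLUT9b by fold change. We could spend months building deletions around a negative control that is perfectly able to respond.

So I need to rewrite the pilot. The oocytes can stay in ND96 while they express. For the 1 μM insulin treatment and the uptake, I'll swap the KCl for NaCl and work at pH 7.4 and about 25°C. Each isoform needs an untreated group, and I'll subtract water-injected oocytes handled the same way.

I also can't choose on ratios alone. In this medium GLUT9b's resting uptake is close to three times GLUT9a's, although they are alike in ND96. My table will show baseline, added uptake and fold change, with the buffer in its heading.

I'll drop the negative-control idea, keep both isoforms as candidate templates, and run the pilot and the deletions without K⁺.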